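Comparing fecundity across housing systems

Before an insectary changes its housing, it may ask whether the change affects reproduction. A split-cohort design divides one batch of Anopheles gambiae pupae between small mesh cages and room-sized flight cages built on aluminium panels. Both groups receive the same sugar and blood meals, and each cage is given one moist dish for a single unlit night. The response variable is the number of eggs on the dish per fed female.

A hasty analysis would read lower counts in the flight cages as poorer mating or feeding, when the females may have laid just as many eggs. In a small cage the dish is always close. In a large, dark one it is a tiny target, and eggs often land on the shiny floor instead. Identical handling thus confounds fecundity with ease of collection.

In each flight cage, stand the dish near the shelter where females rest and shine a dim lamp on it for the entire dark period. Choose a cool source that only just makes the dish stand out, and preserve the room's usual light cycle. A black card underneath is no dependable substitute, since contrast needs light.

Clean sample areas of floor beforehand, and compare housing systems using this total:

Total eggs = dish eggs + (sampled floor eggs × floor area / sampled area).

Lighting the dish is a working practice whose mechanism remains untested. Because it also introduces a difference between groups, alternate lit and unlit collections to check whether it alters the total laid.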